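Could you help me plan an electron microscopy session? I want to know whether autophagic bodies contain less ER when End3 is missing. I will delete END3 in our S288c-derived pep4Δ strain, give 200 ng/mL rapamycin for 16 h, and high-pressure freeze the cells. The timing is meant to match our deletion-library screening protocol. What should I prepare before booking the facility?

Your double mutant will carry a newly made END3 deletion, while your timing comes from library strains. Fresh end3Δ cells are too damaged for analysis after 16 h in rapamycin, although the library version looks far better. The difference hasn't been quantified and involves just one library strain. Sections of dead cells cannot tell you about cargo selection.

Before booking, count dead cells at 3 and 16 h in two independent double mutants and the pep4Δ parent. If they survive, freeze as planned.

If they die, test End3 acutely. Pretreat an End3/Pan1 double degron strain with 250 μM IAA for 90 min, add rapamycin, and score Atg40-Atg11 colocalization at 3 h. Run vehicle, pre-rapamycin and IAA-treated wild-type controls, and confirm viability. Joint depletion prevents the usual rise in colocalization.

For overnight sections, consider myo5Δ, which tolerates the treatment and delivers less ER to the vacuole. It tests the pathway without testing END3 itself. Check its survival with pep4Δ, and book the freezer only for strains that stay alive.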